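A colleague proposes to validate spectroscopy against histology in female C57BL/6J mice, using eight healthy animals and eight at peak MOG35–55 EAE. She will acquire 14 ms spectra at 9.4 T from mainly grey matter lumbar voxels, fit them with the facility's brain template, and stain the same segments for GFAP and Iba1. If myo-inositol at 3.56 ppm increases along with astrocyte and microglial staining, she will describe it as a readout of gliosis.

The staining is worth doing, but agreement with it would not identify the compound behind the peak. Gliosis occurs in EAE cord, and fitted glycine, which overlaps myo-inositol at 3.56 ppm, also increases by some 30%. Stain and signal could thus rise together simply because both accompany disease. Glycine is the likelier source of the spectral change, without a myo-inositol contribution being excluded.

Her most important change is to make sure the template contains glycine as well as myo-inositol. She should fit both groups with and without it, compare residuals, and examine the correlation between the two estimates, since tidy residuals do not prove separation. She should also count failed fits by group. Most EAE animals will lack a dependable myo-inositol value, which leaves her unable to call it unchanged.

If glycine improves the fit and is reliable and separable in both groups, she can compare staining with an increase described as probably glycine. Failing that, she should use the sum. I would approve the plan with those changes, and rest its gliosis conclusion on the stains.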